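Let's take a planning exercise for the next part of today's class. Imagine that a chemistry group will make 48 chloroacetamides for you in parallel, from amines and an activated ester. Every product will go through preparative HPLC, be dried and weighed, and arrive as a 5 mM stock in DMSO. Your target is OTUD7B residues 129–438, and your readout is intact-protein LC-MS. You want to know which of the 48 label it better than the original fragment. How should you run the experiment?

You should run it in the ordinary way. Some of you will have paused at the name of the protein, so let's recall when it gives trouble. In direct-to-biology work, the whole reaction mixture goes onto the target, often after hydroxylamine has been added to consume spare activated ester. With those quenched mixtures, this OTUD7B construct loses its mass spectrometry signal, while some of its relatives do not. We have that from screening practice, as opposed to a controlled experiment.

Now look at what will be in your tubes. Each product has been through preparative HPLC, so you are adding a purified compound and DMSO. It makes no difference whether a quench harms the protein or merely hides it from the instrument, because your protein never meets one.

So here is the experiment. First, prepare the protein in 25 mM HEPES at pH 7.5 with 50 mM sodium chloride, for a final concentration of 0.5 µM. Second, dilute each stock a hundredfold into it, giving 50 µM compound and one percent DMSO. Treat the original fragment identically, and include your usual DMSO well to give the unmodified mass. Third, leave the plate for 24 hours at 4 °C. Fourth, collect the LC-MS data and deconvolute each spectrum.

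Then read the masses. A chloroacetamide reacting with cysteine adds its own mass minus that of hydrogen chloride, so you know where each adduct belongs. Divide the intensity of that peak by the total for all forms of the protein, and you have the fraction labelled. As in any covalent screen, set aside compounds that add more than once.

Use all 48 stocks as delivered, rank them by single labelling, and take forward those that outperform the original fragment.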